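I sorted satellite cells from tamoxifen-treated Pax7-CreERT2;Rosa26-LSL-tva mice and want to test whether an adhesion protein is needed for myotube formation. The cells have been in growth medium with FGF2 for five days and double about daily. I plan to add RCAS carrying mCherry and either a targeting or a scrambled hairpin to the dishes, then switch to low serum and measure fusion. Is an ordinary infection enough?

Yes, go ahead. Delivery needs special thought when the targets are resting satellite cells in uninjured adult muscle. RCAS favors dividing cells, and injuring the tissue to make them divide would ruin a quiescence experiment. Repeated tail-vein doses of concentrated virus can work there, although experience is mixed and anyone trying it should verify labeling in a pilot.

Your cells double daily, so they already suit the vector, and you have no resting state to protect.

Add virus to subconfluent cultures in growth medium, using matched amounts of the two stocks. Allow two or three days for expression, keeping the cells sparse enough to avoid early differentiation. Check the mCherry+ fraction and confirm knockdown by qPCR or western blot. Then replate at equal density, since crowding affects fusion, and change to low serum.

Once control myotubes have formed, stain for myosin heavy chain and nuclei. Divide the nuclei inside multinucleated myotubes by total nuclei, and compare the hairpins across independent isolations. Widespread MyoD is normal in these cultures.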